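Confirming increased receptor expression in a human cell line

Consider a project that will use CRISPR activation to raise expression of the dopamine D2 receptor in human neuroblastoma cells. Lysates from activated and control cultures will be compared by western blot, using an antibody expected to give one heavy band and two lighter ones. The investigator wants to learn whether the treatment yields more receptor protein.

Treat each band as its own measurement, because the heaviest need not be the one that responds. The precedent is Cnr1 activation in cultured mouse neurons, where the Immunogenes anti-CB1 antibody shows a minor 45 kDa band climbing about two- to fivefold and no clear change in the major 33 kDa band. Findings differ among laboratories, and the pattern is not established for D2 or human cells, but checking your own blot takes only two extra measurements per lane.

Pooling the signals can obscure the answer. If a band holding a tenth of the signal quadruples, the sum grows only 1.3-fold.

After verifying that the mRNA has increased, run a twofold dilution series from each condition and measure every band where its signal is proportional to load. Calculate fold change = (band ÷ loading control) ÷ (mean of that ratio in controls). Present all three values with their apparent masses.

Accept a shared increase in the ordinary way. Follow an increase in one band with a second antibody or a functional assay, and switch antibodies if nothing rises.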